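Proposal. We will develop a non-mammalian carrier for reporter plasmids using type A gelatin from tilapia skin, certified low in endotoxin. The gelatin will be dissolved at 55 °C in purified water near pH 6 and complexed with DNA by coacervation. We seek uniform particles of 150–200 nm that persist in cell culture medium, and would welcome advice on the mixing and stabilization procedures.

Review. Endotoxin is the customary objection to animal-derived carriers, but the certified grade addresses it.

The gap I see is that the only stated temperature belongs to dissolution, so assembly is likely to inherit it by default. Conditions that disperse a polymer do so by disrupting its associations, and some of that structure may be wanted when the product forms.

Porcine type A gelatin gives reason for caution. Combined with plasmid at 55 °C, it can form particles more than double the size obtained at 37 °C, with a much wider distribution. Loss of helices is a possible, unconfirmed cause. I suspect that tilapia gelatin will also suffer, in which case the authors could dismiss fish gelatin for a fault of the procedure. Its helices generally melt at lower temperatures, however, so the best porcine setting may not transfer.

The proposal should state that the gelatin will be dissolved hot and cooled before DNA is added. Equilibrate both solutions at 23 or 37 °C, with a 55 °C arm for comparison. Add 100 µg/mL plasmid to an equal volume of gelatin, vortex for one minute, and choose by diameter and polydispersity. Then screen mass ratios from 20:1 to 100:1, avoiding charge neutrality.

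For stabilization, try four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, which helps porcine particles without chemical crosslinking. Verify the benefit by counting cycled and uncycled particles before and after four hours in medium, and apply this heating only once assembly is complete.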